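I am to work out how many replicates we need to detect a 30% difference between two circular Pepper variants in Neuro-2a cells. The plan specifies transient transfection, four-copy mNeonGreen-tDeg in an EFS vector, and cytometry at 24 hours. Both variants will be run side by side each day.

Daily drift is the usual worry, but pairing covers that. What bothers me is judging variants through a protein that may be in excess, since abundance can flatten differences. Some defective versions of the plant immune receptor RPS4 pass as normal when overexpressed whole, possibly because quantity makes up for the defect.

For me, reporter surviving without Pepper would add background to both variants. The measured gap would fall below 30%, and I would have planned too few replicates.

So the promoter comes before the power calculation. In transiently transfected HEK293T, EFS already passes the upper limit at which tDeg stays dark, probably by outstripping degradation. It yields about twofold activation, versus tenfold for UbC and sixfold for the weaker miniCMV. For Neuro-2a I can only suspect this. I'll pilot all three with and without Pepper, pick the best ratio with near-dark controls and workable signal, and calculate replicates from that construct's variance.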